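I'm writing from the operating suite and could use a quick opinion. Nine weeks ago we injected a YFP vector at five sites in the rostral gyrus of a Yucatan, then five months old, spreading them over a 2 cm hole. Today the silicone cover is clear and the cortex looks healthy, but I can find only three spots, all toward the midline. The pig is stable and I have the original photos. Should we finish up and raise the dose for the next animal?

Leave the dose alone until you've looked under the lateral rim. At this age the skull remodels enough in nine weeks to hide lateral cortex, though the medial side stays exposed. Image your three spots, then use the photos to follow the missing sites' vessels to the edge. Remove bone laterally, resecure the cover, and check for YFP. In the next pig, keep every injection in the medial half, spaced front to back and clear of the sagittal sinus and its veins. There's no proven margin, so measure rim distances both times.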